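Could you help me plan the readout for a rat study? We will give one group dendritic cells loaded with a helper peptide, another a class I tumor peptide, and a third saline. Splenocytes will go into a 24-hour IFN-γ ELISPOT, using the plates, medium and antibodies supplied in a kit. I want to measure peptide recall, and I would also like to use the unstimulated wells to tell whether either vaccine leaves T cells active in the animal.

A spot forms when a cell secretes IFN-γ during its day in culture, so even an unstimulated count reflects both the animal and the culture conditions. With mouse splenocytes, a proprietary kit medium can give high no-peptide counts in a single immunization group while other groups stay clean. Whether rat cells do this is unknown, so build in a check.

1. Prepare serum-free base RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, and the usual sodium pyruvate and penicillin-streptomycin.
2. Run the kit for 24 hours, starting with 400,000 cells per well and 20 µg/mL matching peptide. Give each rat irrelevant-peptide, no-peptide and positive-control wells, and freeze its spare cells.
3. Examine and report the no-peptide counts rat by rat. If all are low, keep the kit medium. If some are high, do not simply subtract them, since that understates recall if the same cells make spots with and without peptide.
4. When counts are high, thaw cells from both affected and clean rats. Test each sample for 24 hours in both media, with and without peptide, alongside positive controls. RPMI is the first remedy to try, and this plate shows whether it suits your cells.
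5. If recall collapses along with background, check viability and the positive controls. If background persists in both media, investigate handling and activation in the animal. If it appears in neither, suspect freezing or the original run.
6. If background drops only in RPMI and recall survives, measure all three groups in RPMI.

A quiet saline group is not enough to show that a vaccine left cells active in vivo. Describe any spots that vanish only in RPMI as medium-dependent, draw no conclusion from them about the cells at harvest, and compare the vaccines on recall measured in one common medium.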